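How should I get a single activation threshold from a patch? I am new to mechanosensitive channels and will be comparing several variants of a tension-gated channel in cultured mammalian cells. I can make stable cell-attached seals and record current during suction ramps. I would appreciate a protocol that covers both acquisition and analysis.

Cell-attached patches can give two kinds of response, and a difference between variants may show in only one. Partial responses are flurries of small events, common early on. Full responses often take over after repeated suction, and they are larger, less noisy and end sharply on release. Base your comparison on these. Using the first ramp can make a sensitive variant seem to need almost twice the suction, while mixing the classes shrinks its advantage. The cytoskeleton probably shields the membrane initially.

1. Use matched pipettes throughout. With 6–10 MΩ tips, ramp to around 150 mmHg without stopping at flickers, then release and wait for recovery.
2. Continue until you have several full responses. No optimum is known, so pilot about ten cycles, then fix your ramp speed, rest period and cycle cap.
3. Label every waveform with variant and pressure concealed. Discard sweeps that stay off baseline.
4. Take the measured pressure where current first appears or its slope clearly changes.
5. Calculate separate class averages for each patch and test the full thresholds, counting each cell once.
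6. Report partial thresholds, cycles to conversion and the proportion that never convert. Never fill a missing full value with a partial one.
7. Verify that identically stimulated reporter-only cells lack comparable currents, that full thresholds level off across cycles, and that excised patches agree with them.
8. To compare with published tensions, calculate τ = γ + rP/2 from adhesion γ (1.6–3.7 mN/m), tip radius r and suction P (133 Pa per mmHg). A 1 µm radius at 90 mmHg gives about 8–10 mN/m.

Take step 7 seriously, since the supporting evidence is sparse and partial thresholds may look alike partly because they approach the pressure limit. Cycling may not suit channels that inactivate or gate through tethers. If your interest is undisturbed cells, early responses may be more relevant.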